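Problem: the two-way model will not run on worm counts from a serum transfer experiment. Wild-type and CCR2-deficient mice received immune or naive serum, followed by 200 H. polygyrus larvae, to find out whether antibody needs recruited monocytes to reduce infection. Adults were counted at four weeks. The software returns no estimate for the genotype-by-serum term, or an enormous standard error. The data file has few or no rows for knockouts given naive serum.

Likely cause: those mice were lost before counting. Larvae mature in the intestinal wall and return to the lumen around days 7–9, an injury that can cause fatal haemorrhage in unprotected CCR2-deficient hosts. An interaction needs all four groups, so changing the model cannot rescue it.

For the existing data:

1. Trace every challenged mouse. Look for deaths or culls early in the second week and any mention of intestinal blood.
2. Present survival next to burden. Enter an absent group as unavailable, since zero would imply clearance. A few survivors may be unrepresentative.
3. Compare the two genotypes given immune serum, reporting the difference and its confidence interval. Confirm infection in wild types given naive serum.
4. Calculate protection as 1 − (immune-serum mean / naive-serum mean), stating that the denominator is from wild types.

For the repeat:

1. Challenge a few knockouts first, including both serum treatments. Active vaccination can prevent these deaths, but serum may not. The evidence on mortality is slight, and rates may depend on colony, microbiota and dose.
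2. Settle humane endpoints beforehand. Follow weight, posture, pallor and faecal blood closely from day 6 to day 10, and open the intestine of every casualty.
3. If losses occur, take the affected groups and their comparators on days 5–6. This shows larval establishment and cell recruitment, although it is too soon to show expulsion.
4. If the late four-group comparison is essential, pilot a smaller inoculum for all groups. Fit the interaction only when each stays largely complete.
5. Verify that intestinal monocytes are reduced, and inspect the wall for retained live worms.

Similarly low burdens in both immune-serum groups suggest that transferred protection does not need CCR2, although other macrophages may contribute. Report the deaths separately, as evidence about surviving the infection.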